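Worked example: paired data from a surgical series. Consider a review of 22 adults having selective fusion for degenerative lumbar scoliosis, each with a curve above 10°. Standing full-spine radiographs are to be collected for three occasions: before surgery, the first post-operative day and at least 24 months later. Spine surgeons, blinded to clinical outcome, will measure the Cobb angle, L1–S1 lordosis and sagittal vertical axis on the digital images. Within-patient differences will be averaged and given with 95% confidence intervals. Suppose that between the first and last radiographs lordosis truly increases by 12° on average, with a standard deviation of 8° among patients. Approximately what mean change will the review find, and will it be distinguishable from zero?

Lordosis is measured between lines placed by eye on the L1 and S1 endplates, which can be indistinct in a degenerate, rotated spine. Two surgeons, or one surgeon on two days, will get somewhat different angles. Could that disagreement distort a 12° correction?

As a rough estimate, take the error of one reading to have a standard deviation of 3°. A change involves two readings, so its error is about 3 × √2 = 4.2°. These errors fall in both directions, widening the spread without shifting the expected mean. Combined with the true variation among patients, they give an observed standard deviation of √(8² + 4.2²), or about 9°.

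A reader who habitually measures high does so on both films, and that habit cancels on subtraction. To create or erase the result, readings would have to be biased by many degrees at one occasion relative to the other, across the series. Visible implants do reveal which films are post-operative, but the same defined endplates are used each time, the readers are blinded to outcome, and nothing here suggests a bias approaching 12°. Landmark choice therefore costs only a little precision.

With perfect measurement, the standard error would be 8/√22 = 1.7°. Using t = 2.08 for 21 degrees of freedom, a sample mean of 12° would have a 95% confidence interval of about 8.5° to 15.5°. With reading error, the standard error becomes 1.9° and the interval about 8° to 16°. Even a pessimistic 5° error per reading widens it only to roughly 7° to 17°.

The review should find a mean increase in lordosis of about 12°, give or take 4°. That is around six standard errors from zero and clearly distinguishable from it.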